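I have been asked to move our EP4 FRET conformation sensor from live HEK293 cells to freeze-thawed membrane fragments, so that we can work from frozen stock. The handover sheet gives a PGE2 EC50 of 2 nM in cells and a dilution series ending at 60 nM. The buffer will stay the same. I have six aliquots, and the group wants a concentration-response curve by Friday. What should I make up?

My instinct is to reuse the series, since this sensor has no amplification to lose. But that assumes constant affinity, and prostanoid receptors often bind more weakly once cells are broken, even in identical buffer. I should plan for an EC50 about 10 to 30 times higher, or 20 to 60 nM. The old top dose might give only half the maximum.

I'll make 0.6, 2, 6, 20, 60, 200, 600 and 2,000 nM. That reaches 97% after a 30-fold shift and still brackets 2 nM.

One aliquot can go on a pilot: 20 nM, then a saturating dose on the same sample. Dividing the first response by the second gives f, and with a Hill slope of one, EC50 = 20 nM × (1 − f)/f. I'll recentre on that.

Before normalizing, I need to see a plateau and inspect the raw baseline and amplitude, because more PGE2 may not move an already active sensor. Labs disagree about this loss, so I'll run live cells alongside and measure our own shift.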